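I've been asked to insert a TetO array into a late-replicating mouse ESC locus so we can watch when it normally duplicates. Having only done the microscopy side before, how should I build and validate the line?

I'd knock in a short array with Cas9, remove the selection marker, and confirm that the tagged allele still replicates late. Both an active cassette and tightly bound TetR can alter the timing you want to measure.

1. Choose an intergenic site well inside the late domain using mESC Repli-seq data, avoiding enhancers and CTCF sites. Hybrid 129/CAST cells let you distinguish the alleles.

2. Build a donor with about 96 TetO repeats with varied spacers, 800 bp homology arms and FRT-flanked PGK-puro. Grow it in Stbl3 at 30°C and check its length by digestion. If the marker might stay in, use human PGK with a short, terminated transcript. This usually leaves timing alone, whereas mouse PGK can advance it.

3. Select at about 1 µg/ml puromycin and screen roughly 96 colonies across both junctions. Keep two or three heterozygotes, then excise the marker with Flpo.

4. Confirm array length and single-copy insertion by Southern blot or long reads, and check karyotype and pluripotency. Freeze early, since arrays can shrink.

5. Express low levels of fluorescent TetR from elsewhere, such as Rosa26, with tagged PCNA to stage S phase. Culture in doxycycline to prevent binding, and wash it out about a day before imaging.

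6. Compare tagged and untagged alleles by BrdU immunoprecipitation from sorted S-phase fractions, with and without TetR bound.

If binding shifts timing, reduce TetR or shorten the array. Score duplication by a sustained doubling of spot intensity, because sisters can stay unresolved long after replication.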